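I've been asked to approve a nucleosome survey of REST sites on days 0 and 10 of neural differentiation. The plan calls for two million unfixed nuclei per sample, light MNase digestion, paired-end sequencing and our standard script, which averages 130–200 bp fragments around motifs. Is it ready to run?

The script identifies particles by size alone, and anything of similar size will inherit the expected label. I remember this from polyploid plant genotyping, where a related locus can give a PCR band that passes for the intact allele.

My impostor would probably be the REST complex. Bound sites can release fragments of around 122–137 bp, overlapping our window, so REST's departure could read as nucleosome loss.

I'll change the script first. Flanking nucleosomes will come from 162–188 bp, with 138–161 bp excluded and 122–137 bp plotted separately. Not every lab sees the same thing, so I'll verify the boundaries on a length-versus-position plot of the most strongly bound sample. Before interpreting a central change, I'll need REST ChIP on both days, and H3 ChIP after light and heavier digestion.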